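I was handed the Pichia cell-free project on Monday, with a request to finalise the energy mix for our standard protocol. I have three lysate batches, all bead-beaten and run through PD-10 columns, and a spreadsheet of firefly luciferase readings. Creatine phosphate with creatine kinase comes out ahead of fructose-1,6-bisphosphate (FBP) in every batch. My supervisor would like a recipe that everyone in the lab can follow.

What do those batches have in common? They all went through a column. The creatine system brings its own enzyme, whereas FBP relies on native glycolysis, whose small molecules probably stayed in the resin. Agreement between batches cannot expose a handicap they share.

So I need fresh lysate that has never been desalted. There the order can flip, with FBP making around twice as much protein. Support for that figure is slim, so I will measure it myself.

I will resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. After cold bead-beating and clarification, only one portion goes over a PD-10. Both portions get tested with each source at 20 mM, using 35% lysate, firefly luciferase and no-template blanks.

Spiking the old stocks with NAD and phosphate is tempting, but it does not seem to rescue FBP, and NAD can hurt crude reactions.

Once each source is tuned, I will write up crude lysate with FBP if it at least ties across independent batches.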